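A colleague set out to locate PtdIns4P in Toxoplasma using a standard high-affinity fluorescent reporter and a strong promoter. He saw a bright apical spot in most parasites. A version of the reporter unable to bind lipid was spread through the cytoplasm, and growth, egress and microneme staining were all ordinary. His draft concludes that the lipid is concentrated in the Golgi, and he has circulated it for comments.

The controls leave open that the reporter made the spot. Such probes can collect dense granule cargo into a cluster of unusually small vesicles near the Golgi, while growth, egress and micronemes remain normal. The diffuse mutant shows that labelling needs lipid binding, which is equally true of native and induced structures.

The missing experiment is a cargo stain that includes parasites carrying no reporter. He should stain GRA3 in those and in both reporter lines, then grade that channel as dispersed, clustered or absent. Each line needs three replicates of at least 50 vacuoles. If clustering rises only with the binding reporter, the draft must call the spot probe-induced. Adding TgSORTLR will test the trans-Golgi assignment, provided he keeps dividing cells separate.

For the map itself, he should move to a weak binder such as GOLPH3, sort cells by total fluorescence and keep the range in which granules look like those of reporter-free parasites. He can then state where the lipid is detected, though not which pool is largest.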